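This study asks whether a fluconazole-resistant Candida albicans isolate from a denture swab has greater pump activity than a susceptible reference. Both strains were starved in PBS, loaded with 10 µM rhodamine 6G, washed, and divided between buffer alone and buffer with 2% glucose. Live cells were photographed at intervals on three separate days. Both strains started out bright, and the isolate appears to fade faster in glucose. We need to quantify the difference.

Buffer loading would be a concern with a coumarin-tagged azole, which can leave even susceptible cells unlabeled unless it is supplied in rich medium. Our dye is rhodamine 6G, which loads starved cells well, so the standard analysis applies. For each image, we will subtract mean background from mean cell intensity and express the result as a fraction of the starting signal. We will average across days and compare each strain's glucose curve with its buffer-only curve. Faster glucose-dependent loss in the isolate will be read as greater efflux.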